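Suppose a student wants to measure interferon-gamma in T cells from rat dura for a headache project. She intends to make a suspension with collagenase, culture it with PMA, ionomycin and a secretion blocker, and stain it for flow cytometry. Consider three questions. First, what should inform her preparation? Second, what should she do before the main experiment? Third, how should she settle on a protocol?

1. In mouse dura, immune viability is substantially higher when intact tissue is stimulated and then digested than when a suspension is stimulated. The order is the likely cause, though unconfirmed. In rats, this is a risk to check.

2. She should try both orders on a few matched rat duras on one day, using identical reagents, counting beads and unstimulated controls.

3. She should compare absolute live T cell counts, since losing dead cells inflates percent viability. If intact stimulation gives more live cells and no weaker interferon-gamma staining, she should adopt it.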